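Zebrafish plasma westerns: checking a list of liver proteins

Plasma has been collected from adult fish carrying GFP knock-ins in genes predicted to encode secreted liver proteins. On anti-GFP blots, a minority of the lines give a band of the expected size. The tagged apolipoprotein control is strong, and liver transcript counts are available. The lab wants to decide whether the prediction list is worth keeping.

Possible cause: Tag loss, impaired secretion and background can hide genuine plasma proteins, possibly half or more. An abundant control cannot measure this, and the rate needs establishing in your fish.

Remedy: Process five or more known plasma proteins exactly like the candidates, matching their tags and range of abundance, size and processing. Divide controls detected by all controls tested, and subtract from one to estimate the miss rate. Similar candidate and control detection rates are compatible with a good list. A much lower candidate rate suggests wrong predictions or easier controls. Leave blank lines unresolved, however plentiful their transcripts.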